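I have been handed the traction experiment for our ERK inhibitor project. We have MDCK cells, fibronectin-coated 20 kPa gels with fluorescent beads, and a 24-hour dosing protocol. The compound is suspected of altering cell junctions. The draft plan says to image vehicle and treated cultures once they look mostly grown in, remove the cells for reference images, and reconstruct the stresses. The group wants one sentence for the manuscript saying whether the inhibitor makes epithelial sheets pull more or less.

"Mostly grown in" bothers me, because it could mean 80% coverage or a closed sheet. Control traction can fall nearly threefold between those states. If treated cells stay at an intermediate level, I would call the drug relaxing at 80% and stimulating at 100%. Even perfectly matched coverage would give me only one of those answers, so I need to vary confluence deliberately.

I will cross vehicle and inhibitor with about 80% coverage and full closure. First I need a seeding pilot, so that every group reaches its target with equal culture time and drug exposure. If the drug slows growth, I will seed those gels more heavily. A few intermediate coverages will show where my controls change. Cell pairs can wait unless we need cell-cell forces, since they cannot stand in for sheets.

All four conditions will run together, with two or three gels each in at least three independent experiments, and more if the pilot is noisy. For each field I will record coverage, cells per area and T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components. I will use only cell-covered area, fix the reconstruction settings and keep almost closed fields out of the closed group.

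After averaging by gel and then by experiment, I will calculate E = ln(T_treated / T_control) at each coverage. The interaction is E_confluent − E_subconfluent, with a confidence interval across experiments.

Then I will plot absolute traction against coverage to see which group moves. If controls fall and treated cells stay flat, our sentence is that treated cells lack the confluence-associated drop. That would not establish increased contractility. To call the response flat, I need a narrow interval and a signal above noise. I will also plot against density, in case reduced crowding contributes.

The evidence for reversal is narrow and its mechanism unproven, so my own curves must decide whether it happens here.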